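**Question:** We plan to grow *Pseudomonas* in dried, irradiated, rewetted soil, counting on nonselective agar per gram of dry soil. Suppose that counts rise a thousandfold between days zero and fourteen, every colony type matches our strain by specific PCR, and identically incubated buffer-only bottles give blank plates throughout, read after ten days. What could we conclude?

**Best answer:** Many would ask whether changing moisture skews the counts, but your dry-weight basis takes care of that.

The more interesting feature is that you rely on a killing step to give a background of nothing. A few organisms escaping such a step can multiply into a large signal. *Deinococcus*, for instance, can outlast heavy irradiation in dry soil, and its descendants could be scored as inoculant.

For that to explain your rise, survivors would have to form colonies on your agar. They would then turn up from the buffer-only bottles, or as colony types failing the PCR. In your scenario neither happens.

Use the nonselective counts as they stand, with no further sterilization. A thousandfold rise means that your strain made about ten net doublings.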